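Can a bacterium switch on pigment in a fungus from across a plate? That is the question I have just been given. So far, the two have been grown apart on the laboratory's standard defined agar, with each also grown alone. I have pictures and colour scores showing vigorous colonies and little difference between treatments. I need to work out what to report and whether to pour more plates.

Flat scores like these can arise when food throughout the agar builds dense mycelium, perhaps leaving each cell short of inducer. Even minimal medium can do this. Before reporting a negative, I will make plates whose bulk agar has no added carbon or nitrogen and feed each organism from a separate small plug. The fungus should spread thinly, letting me look for colour on the side facing the bacterium before contact. Evidence for this comes from just one pairing, so I will check that my fungus, plated alone, spreads and stays uncoloured.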